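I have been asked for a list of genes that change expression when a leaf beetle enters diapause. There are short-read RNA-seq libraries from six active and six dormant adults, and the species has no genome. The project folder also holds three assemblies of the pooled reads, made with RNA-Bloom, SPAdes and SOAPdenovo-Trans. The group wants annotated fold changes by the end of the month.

My counts will depend on the reference, so that choice comes first. Redundant contigs could split a gene's reads, and fragments could leave it unannotated.

Taking the RSEM-EVAL leader would mostly select for completeness, since its size penalty lets plenty of duplication and misassembly through. It would probably hand me RNA-Bloom. TransRate would probably hand me SPAdes, since it rewards correctness and leanness even when genes are broken. That split isn't seen in every lab, so I'll test it by running both with the same reads and a 200-base cutoff.

To settle any disagreement, I need separate evidence. For full-length recovery, I'll count complete BUSCOs and known insect proteins nearly spanned by a single contig. For redundancy, I'll compare duplicated BUSCOs and TransRate's uncovered bases. Clearly fragmented or incomplete candidates go, and the leanest of the comparably complete ones stays. If that is still bloated, I'll cluster it and measure again.

After checking for chimeras, I'll quantify and report both scores with my reasoning. This rule is practical, but its effect on fold-change accuracy is untested.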